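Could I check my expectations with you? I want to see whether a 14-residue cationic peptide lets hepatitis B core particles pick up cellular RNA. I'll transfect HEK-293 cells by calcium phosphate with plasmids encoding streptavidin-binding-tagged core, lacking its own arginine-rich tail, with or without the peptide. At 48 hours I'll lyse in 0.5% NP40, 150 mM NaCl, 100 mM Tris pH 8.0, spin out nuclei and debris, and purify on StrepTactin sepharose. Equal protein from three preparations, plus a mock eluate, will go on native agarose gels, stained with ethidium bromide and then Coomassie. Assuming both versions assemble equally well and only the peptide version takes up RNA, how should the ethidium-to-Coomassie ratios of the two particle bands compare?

I start with what each stain responds to. Ethidium fluoresces strongly when it intercalates into paired bases, and packaged cellular RNA has plenty of folded structure. The capsid shell has pores large enough to admit the dye, so I don't expect it to hide the RNA. Coomassie reports protein, and an empty shell should give a good Coomassie band with little ethidium fluorescence.

Could DNA give the same signal? Calcium phosphate transfection leaves plenty of plasmid around, and a cationic peptide could bind it, which the mock eluate would not reveal. However, this mild lysis leaves most chromatin in the nuclear pellet, and washing removes free DNA. To mislead me, the remainder would have to stay bound and migrate with the particle band in amounts comparable to packaged RNA. Large DNA stuck to the outside would more likely smear or retard the particles, and cytoplasmic RNA is the much more available cargo during assembly. I consider it a minor risk here.

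I also wonder about the denominator, since Coomassie favours basic residues and the peptide adds some. Fourteen residues on a tagged protein of roughly 200 might raise staining by some tens of percent at most. That would trim the ratio, but it would not cancel the difference between RNA-filled and empty shells. If the peptide captured nothing, I would see two protein bands, possibly at different positions, both with ethidium near background.

On your assumptions, I expect a clearly higher ethidium-to-Coomassie ratio for the peptide version, with the tailless control near background and no corresponding band in the mock. I would not predict an exact fold difference, because the control value will be small and sensitive to background subtraction. To confirm the cargo's identity, I would extract it and compare RNase with DNase digestion, since intact capsids can protect their contents.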